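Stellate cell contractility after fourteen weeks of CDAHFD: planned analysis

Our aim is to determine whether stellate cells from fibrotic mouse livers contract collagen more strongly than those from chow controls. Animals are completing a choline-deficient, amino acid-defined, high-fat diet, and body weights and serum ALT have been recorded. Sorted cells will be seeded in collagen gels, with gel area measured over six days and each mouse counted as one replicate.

**Preparation.** Diseased tissue will be presumed to carry bacteria, probably translocated from the gut. Precautions sufficient for chow livers could therefore leave the entire diet arm contaminated. Both arms will receive penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in each buffer, beginning with digestion and including the gradient and sort. Antibiotics will continue during gel culture because treatment may leave viable organisms. Their influence on contraction is untested.

**Quality check.** Support for this regimen is limited, so one diet animal will be processed in advance, with chow and buffer-only controls and daily microscopy. Should bacteria appear solely in its wells, we will investigate the liver by 16S qPCR.

**Populations.** Selecting only droplet-poor cells as fibrotic would overlook the hypertrophied, droplet-rich cells that also seem to be stellate. We will separate these by green autofluorescence under 488 nm excitation, using chow as the reference, and assess macrophage admixture with desmin, CD45 and F4/80.

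**Comparison.** Because the green cells are fragile, seeding will follow manual viable counts. Percentage reduction in gel area will be reported by mouse and population.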